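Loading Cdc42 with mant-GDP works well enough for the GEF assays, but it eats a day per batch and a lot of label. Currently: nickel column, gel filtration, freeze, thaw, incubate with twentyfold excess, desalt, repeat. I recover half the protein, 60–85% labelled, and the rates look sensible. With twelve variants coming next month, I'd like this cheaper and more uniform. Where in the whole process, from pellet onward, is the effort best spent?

I'd put the effort into loading once, between the nickel column and gel filtration. The sizing run then removes free label, and you freeze protein that is ready to assay. That eliminates both desalting steps, probably your main losses.

To save label too, destroy the competing GDP. Exchange the nickel eluate into phosphate-free buffer without magnesium, and treat it with alkaline phosphatase and about 1.5 equivalents of GppCp, typically with 200 mM ammonium sulfate and a trace of zinc. Once HPLC shows that the GDP is gone, digest the GppCp with snake venom phosphodiesterase. The empty protein then loads almost completely with about 1.5 equivalents of mant-GDP and magnesium. However, both enzymes must be removed first because they destroy the label, and fragile variants may precipitate while empty. I'd reserve this for large batches of stable protein.

For twelve variants, I'd use EDTA exchange and save by labelling less. At 1 µM in 100 µL, 1 mg supplies over 400 wells. Grow small cultures and purify them in parallel on gravity nickel columns, keeping GDP out of the washes and elution. Bring 1 to 2 mg to about 200 µM, add tenfold mant-GDP and EDTA to 5 mM above the magnesium concentration, and leave it for 30 minutes at room temperature in the dark. Stop with magnesium to 10 mM above the EDTA, spin, gel filter in buffer containing 5 mM magnesium, and snap freeze single-use aliquots.

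With equal affinities, tenfold excess gives at most about 90% loading. Your two rounds should already beat that, which suggests incomplete exchange, inactive protein or measurement error. Try wild type first, and measure loading from mant absorbance at 355 nm against a Bradford assay, since nucleotide inflates A280.

Don't chase the last few percent. With excess unlabelled nucleotide in the assay, labelling mainly affects amplitude, so keep total Cdc42 constant and compare fitted rate constants.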